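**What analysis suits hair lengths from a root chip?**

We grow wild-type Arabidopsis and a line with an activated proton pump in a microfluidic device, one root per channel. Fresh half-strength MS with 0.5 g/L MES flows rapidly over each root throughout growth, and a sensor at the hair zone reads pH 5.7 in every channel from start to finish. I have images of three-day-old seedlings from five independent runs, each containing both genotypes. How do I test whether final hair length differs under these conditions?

**Best answer**

A straightforward comparison between genotypes will do.

On agar, I would hesitate over an activated pump with so little MES. The exported acid accumulates around the root and shortens its hairs, sometimes enough to flip the genotype ranking. That is when you need a parallel set with 10 mM MES. Your flow replaces the medium continuously, however, and the hair zone stays at pH 5.7 for both genotypes. Acid is not building up, so a second buffer condition is unnecessary.

1. Code the filenames so that whoever traces the hairs cannot tell the genotype.
2. Choose an equivalent mature region on every root. Hairs close to the tip are still growing and would pull your estimate of final length down.
3. Calibrate the scale and trace each hair from base to tip, aiming for several hundred per genotype. Apply one rule for blurred hairs and hairs touching the channel wall. Record the exclusions, because long hairs are the likeliest to reach a wall.
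4. Calculate a mean for each seedling, then average those means for each genotype within each run. Hairs on the same root are not independent observations.
5. Subtract wild type from the activated line within each run. Test the five differences against zero with a one-sample t-test, and give their mean with its 95% confidence interval.
6. Plot the seedling means, coloured by run, so that readers can judge how consistent the effect is.

Whichever direction the difference takes, you can report it as the effect of genotype under perfusion at pH 5.7. Include the flow rate and sensor readings in your methods. Final length combines growth speed with growth duration, so describe hairs as longer or shorter unless you also have time-lapse images showing how they got that way.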